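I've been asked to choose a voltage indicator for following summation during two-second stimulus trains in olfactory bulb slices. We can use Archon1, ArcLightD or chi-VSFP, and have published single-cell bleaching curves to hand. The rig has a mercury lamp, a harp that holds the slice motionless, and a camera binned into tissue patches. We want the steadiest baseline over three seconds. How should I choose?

Movement is the obvious worry, but the harp takes care of that.

What bothers me is using a molecule's properties to forecast the light from a whole tissue. Everything else in the optical path contributes, and may change on its own schedule. In calcium imaging through the skull, changes in blood absorption can make even a calcium-insensitive protein appear to respond.

Here the extra contributor would be autofluorescence, which may fade and matter most when the indicator is weakly excited, although that's unproven. The curves could steer me to Archon1, and a falling baseline would then disguise summation.

Laser-lit single cells don't give the ranking for lamp-lit slices. On limited evidence, I should expect three-second losses of around 4 to 5% with Archon1, 2% with ArcLightD and 1% with chi-VSFP. I'll record unstimulated sweeps with each on our rig, calculate 100 × (start − end)/start before filtering, and note resting brightness. I'll choose on those losses, judging response size separately.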